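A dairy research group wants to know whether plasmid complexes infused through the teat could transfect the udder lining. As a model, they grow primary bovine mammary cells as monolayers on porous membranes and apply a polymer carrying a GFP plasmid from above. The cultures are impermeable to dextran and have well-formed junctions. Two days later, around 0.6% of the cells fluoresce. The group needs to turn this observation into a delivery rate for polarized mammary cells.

A count from such a culture can combine two populations: polarized cells in the sheet and unpolarized cells resting on it. Dextran and junction tests establish only that the sheet is sealed.

Let f be the fraction of cells that are overlying, u their positive rate, and p the positive rate of integrated cells. The pooled rate is:

m = (1 − f)p + fu

Suppose f were 0.02 and u were 0.3. Then m would be 0.6% with p equal to zero. A pooled count therefore cannot determine p, and selecting the uppermost cells only gives u more weight. We must establish each cell's position.

1. Preserve height by fixing on the membrane and mounting with a spacer. Stain nuclei, ZO-1 and E-cadherin.
2. Image preselected fields confocally, from the membrane past the highest cell, in steps no larger than 1 µm.
3. Define the sheet with GFP switched off, judging height locally because membranes ripple.
4. Classify every positive in XZ and YZ. It is integrated if its nucleus lies among its neighbors' and it shares their junctional belt, and overlying if it is above that belt with sheet cells below. Record ambiguous cells and those at edges or gaps apart.
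5. Estimate p as a percentage: 100 × integrated positives / all integrated cells. Give the overlying tally alongside, and recalculate including ambiguous cells.
6. Since k positives carry a relative 95% uncertainty near 2/√k, collect about 100 for ±20%. With none among N cells, quote an upper limit near 300/N percent.

This reasoning assumes that cells stayed put. A cell transfected in the sheet and then extruded would be wrongly discounted. Before treating overlying positives as artifacts, compare f on dosed and undosed membranes, image earlier times, and inspect apical washes for shed positives. Evidence for the artifact is qualitative and comes from a viral system, so only these checks will show whether it applies to this polymer.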